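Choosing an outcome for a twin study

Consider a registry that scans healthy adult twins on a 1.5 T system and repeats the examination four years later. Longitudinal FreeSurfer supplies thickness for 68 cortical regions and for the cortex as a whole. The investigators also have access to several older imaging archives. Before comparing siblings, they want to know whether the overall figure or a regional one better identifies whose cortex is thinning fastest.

The overall figure looks safer, but averaging reduces real differences in thinning about as much as it reduces error. Expect reliability near or slightly above a typical region's.

For each measure, calculate S/(S + E/T). Here S is the variance of individual slopes, in percent per year, among comparable adults scanned at least four times over more than four years. E is half the variance of percentage differences between separate-day rescans. T, the summed squared deviations of scan times from their mean, equals 8. Repeat with several archives, because exact rankings transfer poorly.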